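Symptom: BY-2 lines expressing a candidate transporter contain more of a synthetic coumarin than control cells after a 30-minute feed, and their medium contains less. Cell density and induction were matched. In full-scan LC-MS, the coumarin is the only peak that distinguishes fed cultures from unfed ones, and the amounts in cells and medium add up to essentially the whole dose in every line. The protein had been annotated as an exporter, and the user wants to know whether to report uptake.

Diagnosis: The data support net import and can be analysed in the ordinary way.

A raised intracellular signal can mislead when cells quickly turn the substrate into conjugates, as they do with many hydroxylated coumarins. An exporter may then increase the free compound while reducing a much larger store of glycosides, and direction has to come from all forms in cells and medium together.

Here, feeding produces no derivative peaks, and the unchanged compound accounts for the dose in every line. There is no appreciable hidden pool, so glycoside standards and β-glucosidase digestion would add nothing.

Action: Finish the analysis with the parent measurements already collected.

1. Convert peak areas to concentrations with the coumarin's calibration curve, subtracting any background in unfed samples.
2. Multiply by the extract or medium volume, allowing for dilutions, to obtain moles per incubation in cells (C) and medium (M).
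3. Record recovery as (C + M)/amount added. Since it is nearly complete throughout, unequal loss does not explain the difference.
4. Work out C/(C + M) for each replicate and compare expressing lines with controls.
5. Report the higher retained fraction and depleted medium as evidence of net uptake under these conditions. Mention that no metabolites were detected.
6. For any further replicates, keep density and induction matched, freeze both fractions straight after filtering, and extract the cells in acidified methanol.

An annotation is a prediction and does not outweigh these measurements. If the report also places the protein at the cell surface, support that by comparing its enrichment in plasma membranes over microsomes with that of H⁺-ATPase. Proof that the protein itself carries the compound would require a cell-free assay.

The conclusion applies to this substrate and feeding time. Repeat the comparison of fed and unfed cells if you switch compounds or lengthen the incubation.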